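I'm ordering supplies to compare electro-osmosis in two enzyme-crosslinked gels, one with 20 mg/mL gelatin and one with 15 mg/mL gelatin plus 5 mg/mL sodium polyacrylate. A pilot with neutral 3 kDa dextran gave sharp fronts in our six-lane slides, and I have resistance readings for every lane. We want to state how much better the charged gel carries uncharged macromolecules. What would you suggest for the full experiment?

Order 10 and 70 kDa dextrans too, and report a separate gel ratio for each size. Across that range, mobility can drop by half in gelatin this dilute while climbing by half with polyacrylate. Your pilot tracer could thus understate the large-molecule advantage about threefold.

Give every gel and size at least three lanes in your intended medium. Divide the powered-minus-unpowered front velocity by the lane's field (current × resistance/length). Pool ratios only if both gels show the same proportional size effect within error. Reports are few and inconsistent, so verify the reversal yourself.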